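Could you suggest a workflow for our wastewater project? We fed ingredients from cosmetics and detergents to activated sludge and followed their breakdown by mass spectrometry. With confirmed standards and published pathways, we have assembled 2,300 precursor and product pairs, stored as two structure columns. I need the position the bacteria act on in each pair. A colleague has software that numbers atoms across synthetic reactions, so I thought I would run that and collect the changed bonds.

Your two columns contain no water, oxygen or cofactors, so atoms can appear from nowhere. That makes the software you borrow important. When bacteria hydroxylate a preservative bearing an ester, RXNMapper can treat the ester's carbonyl oxygen as the incoming one and flag an untouched group. Such reassignment is the likely reason it gets nearly one record in five fewer exactly right than maximum common substructure (MCS) alignment, with around triple the half-right answers. LocalMapper keeps pace with MCS. This ranking has a slim basis and does not apply to your colleague's balanced syntheses.

I would proceed as follows.

1. Set aside pairs involving several steps, simultaneous transformations or chiral inversion.
2. Use MCS as your baseline. Score other mappers against hand annotations, keeping exact, partial and neighbour-only hits apart. Crediting any overlap flatters RXNMapper. Inspect partial hits for precursor atoms placed in added groups.
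3. Normalise charges and tautomers, then sort pairs by heavy-atom count and subgraph containment.
4. Where the product extends the precursor, tag the atom with a new neighbour. Screen for glutathione first, as it can alter bond orders, and tag its sulfur's attachment point. Carnitine conjugates take the carboxyl carbon.
5. Where the product is a piece of the precursor, tag the carbon leaving at the break. If a heteroatom leaves, tag the atom it was attached to. For hydrolysed esters, use the carbonyl carbon, or the sulfur or phosphorus of inorganic esters.
6. Class the remainder as complex. Tag the halogen-bearing carbon in oxidative dehalogenation, and hydrogen or charge changes when skeletons coincide. Failing that, relax the MCS and tag altered environments. Hydrolysed epoxides take both carbons, and hydrolysed lactones take the carbonyl carbon.
7. Extend tags to symmetric atoms and save each rule's name.
8. Check n = 1.96²p(1−p)/e² random pairs, about 140 for accuracy p = 0.9 and margin e = 0.05. Spend further review time on the complex class.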